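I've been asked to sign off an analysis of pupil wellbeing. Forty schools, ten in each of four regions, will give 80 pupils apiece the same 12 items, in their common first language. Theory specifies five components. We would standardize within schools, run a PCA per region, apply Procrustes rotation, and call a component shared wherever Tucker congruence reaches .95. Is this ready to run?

Translation is the usual worry with regional surveys, but everyone will read identical wording in their own language.

What bothers me is that we estimate something several times independently, then demand that the estimates nearly coincide. Every fit bends toward the accidents of its own sample. If its axes are also free to turn, it can blend what is universal with what is local. Identical structures come out looking different.

Our four PCAs will each take in their own pupils' noise, and Procrustes may leave a regional component mixed into a national one. Congruence will run low, and we could announce that belonging at school has a different structure in each region when it doesn't.

So it isn't ready. Exactly shared components often miss .95, even after rotation to maximal congruence, and a .89 would be weak evidence against sharing. I'll impose sharing and see what it costs, using common and cluster-specific simultaneous component analysis with regions as clusters. Of the five components, s will vary by region and the rest will have identical loadings everywhere. I'll record explained variance, R(s), for s from 0 to 5, and take the s maximizing [R(s)−R(s−1)]/[R(s+1)−R(s)]. That ratio can't pick 0 or 5, so I'll inspect the curve too. We'll report as shared the components that can be held identical with little loss of fit.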